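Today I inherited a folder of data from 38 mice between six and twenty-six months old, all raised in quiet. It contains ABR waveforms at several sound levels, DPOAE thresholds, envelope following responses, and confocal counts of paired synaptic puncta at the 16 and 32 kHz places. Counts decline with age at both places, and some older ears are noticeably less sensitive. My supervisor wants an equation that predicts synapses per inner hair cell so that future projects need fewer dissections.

What should go on the right-hand side? With those less sensitive ears, it is tempting to use wave 1 at 80 dB SPL and hope to bypass the cochlear amplifier. But this is broad loss from aging, where the amplitude at 60 dB SPL is the stronger predictor. Staying at 80 could cost me around half a synapse of accuracy and make the envelope responses look superior when the two tests are really about level. Loud tones may blur things by recruiting distant regions, although the explanation is unsettled.

So I will verify that the weakest ears have a measurable wave at 60, then fit synapses = b0 + b1 × amplitude + b2 × DPOAE threshold, pairing each frequency with its cochlear place. The last term is optional, and I can skip growth slopes.

The case for 60 rests on limited mouse data, so I will let 70 and 80 compete within the training folds of a repeated ten-fold cross-validation split by animal. An error near two synapses would be reasonable. I will hand over the equation only if it beats both a constant and DPOAEs alone.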